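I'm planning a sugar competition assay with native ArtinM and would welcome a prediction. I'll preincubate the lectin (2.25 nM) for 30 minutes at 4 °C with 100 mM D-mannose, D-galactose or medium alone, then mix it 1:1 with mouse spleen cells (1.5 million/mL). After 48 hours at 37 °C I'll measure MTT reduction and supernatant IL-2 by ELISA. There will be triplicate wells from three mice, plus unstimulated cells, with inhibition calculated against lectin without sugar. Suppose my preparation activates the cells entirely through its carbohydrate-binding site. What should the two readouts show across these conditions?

Let's follow the lectin first. It spends half an hour in 100 mM sugar, then warms up and meets the cells at about 1.1 nM in 50 mM sugar. Binding is reversible, so could it escape to the cell surface, where branched glycans bind much more tightly than free mannose? Some could, but we never wash the sugar out, and the cells cannot consume much of that supply. With mannose affinity roughly in the millimolar range, most sites should stay occupied, and at this low lectin dose that should sharply reduce receptor cross-linking. Galactose binds poorly and leaves the sites available.

Now let's take the cells' view. They spend two days with an extra 50 mOsm, roughly a sixth above normal. That is usually tolerable, and the galactose wells share it. Mannose also has an effect that galactose does not control for, because it is phosphorylated by hexokinase and can slow glycolysis in activated lymphocytes. This could appreciably lower MTT reduction, and perhaps IL-2. However, we have assumed that activation runs entirely through the binding site, so most of these cells never get activated. Metabolic suppression would deepen a fall that we already expect, rather than reverse it.

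We should therefore see raised IL-2 and MTT reduction with lectin alone, similar or slightly lower values with galactose, and both readouts falling towards unstimulated levels with mannose. IL-2 should show the clearer drop. Resting cells still reduce MTT, so we subtract the unstimulated value before calculating inhibition, and mannose may push that signal slightly below baseline. To argue backwards from this pattern to binding-site specificity, we would also need each sugar tested on unstimulated cells and with a lectin-independent stimulus such as anti-CD3/CD28.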